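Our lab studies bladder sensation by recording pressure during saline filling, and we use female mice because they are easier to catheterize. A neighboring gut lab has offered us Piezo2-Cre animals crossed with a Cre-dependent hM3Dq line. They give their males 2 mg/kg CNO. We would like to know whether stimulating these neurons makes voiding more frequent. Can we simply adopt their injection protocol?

No. That dose kills females expressing hM3Dq throughout the Piezo2 lineage, whichever organ you study. Lower doses and intrathecal injection have also caused dyspnea, leaving no established window. Request Piezo2-Cre mice without the hM3Dq allele and restrict expression by injecting retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the organ wall. For colon, two months of expression followed by 2 mg/kg CNO has spared breathing. Bladder is an extrapolation, so pilot the labeling, check vagal and upper thoracic ganglia for spread, and monitor breathing closely. Include males as prospective positive controls, since females may show no sensitization despite good expression.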